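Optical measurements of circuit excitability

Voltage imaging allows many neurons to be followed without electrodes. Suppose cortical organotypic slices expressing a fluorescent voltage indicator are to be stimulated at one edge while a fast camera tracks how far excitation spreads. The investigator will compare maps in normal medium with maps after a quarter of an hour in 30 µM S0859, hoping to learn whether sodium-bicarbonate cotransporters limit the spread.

First record responses to focal isoguvacine, a GABA-A agonist, before and during S0859, matching the slices, dose and duration used for imaging. Spread depends on inhibition, and the maps alone cannot show why it changed. At 50 µM the drug blocks postsynaptic GABA-A responses within minutes in mature hippocampal cultures, while its effect in slices at 30 µM is not established.

If the responses weaken, reject the inhibitor for this question. If they persist, proceed, but assign altered spread to the transporters only when an independent manipulation, such as gene deletion, agrees.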